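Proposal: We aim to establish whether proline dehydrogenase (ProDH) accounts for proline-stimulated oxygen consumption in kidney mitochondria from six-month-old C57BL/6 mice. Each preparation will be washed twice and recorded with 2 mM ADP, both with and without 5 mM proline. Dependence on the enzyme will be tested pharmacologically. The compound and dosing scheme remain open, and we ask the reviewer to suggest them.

Review: Residual endogenous fuel is the customary objection, but your proline-free recordings account for it. My concern is that the conclusion will hang on whether a signal yields to a chemical probe. A signal can persist because the target is uninvolved, or because the probe is ineffective in that material. The trace cannot distinguish these, and success in a different organ does not decide between them.

For your kidney preparations, picking the newer ProDH inhibitor, S-5-oxo, would produce just this ambiguity. Mouse liver mitochondria respire more slowly on proline when given 10 mM, whereas kidney mitochondria show no detectable change. You could end up rejecting a correct hypothesis. The cause has not been identified, and the compound is also weak after permeabilization, which argues against poor entry being the whole explanation.

Build the aim around tetrahydro-2-furoic acid (THFA), which inhibits dose-dependently in both tissues. Compare 2, 5 and 10 mM without varying proline. To confirm that those doses inhibit the enzyme itself, incubate 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline for 30 minutes at 25 °C. Stop with trichloroacetic acid, develop with 2-aminobenzaldehyde, and read at 440 nm against a proline-free blank. Should you add an S-5-oxo arm, include liver mitochondria, and state beforehand that kidney resistance will not rule out ProDH.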